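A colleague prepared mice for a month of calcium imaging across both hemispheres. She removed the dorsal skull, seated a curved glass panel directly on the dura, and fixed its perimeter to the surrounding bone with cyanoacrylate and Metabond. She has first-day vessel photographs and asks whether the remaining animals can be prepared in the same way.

Keep the adhesive at the perimeter, and repeat the surgery as before. Self-curing glues cause trouble when spread over intact skull that you image through, because bubbles and drying marks become permanent blind patches. That situation favors UV-cured NOA61 under a coverslip, without chemical pretreatment, since flaws can be removed before curing. Here the glass rests on dura, so light from the cortex crosses no glue. Experience with these adhesives differs among laboratories, so she should check weekly photographs to confirm that her field stays clear.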